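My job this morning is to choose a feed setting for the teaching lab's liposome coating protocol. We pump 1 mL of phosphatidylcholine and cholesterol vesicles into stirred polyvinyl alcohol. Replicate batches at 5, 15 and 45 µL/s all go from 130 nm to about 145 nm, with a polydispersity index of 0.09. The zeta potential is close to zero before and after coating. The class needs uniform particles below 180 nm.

A hasty verdict would reject these matching results because all the feeds were slow. That worry belongs to charged vesicles entering an oppositely charged polymer, where early arrivals reverse sign and probably bind later ones. There I would test a rapid injection. Polyvinyl alcohol is uncharged, however, and our vesicles stay near neutral, so oppositely charged populations never form. The modest growth and narrow distribution also suggest no trouble. I will accept that rate makes no practical difference over this range and specify 45 µL/s, which takes about 22 seconds.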